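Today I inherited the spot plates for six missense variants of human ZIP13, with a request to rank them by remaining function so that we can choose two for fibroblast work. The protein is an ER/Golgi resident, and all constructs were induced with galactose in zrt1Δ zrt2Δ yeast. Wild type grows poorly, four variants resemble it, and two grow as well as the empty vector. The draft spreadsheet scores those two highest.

Before ranking anything, I need to know why wild type grows badly. If it releases a harmful amount of zinc into the cytosol, which seems possible even in this host, the healthiest variants may be the least active. The spreadsheet would then be upside down. They might also just make less protein, so I need a blot.

I will spot every strain, including the vector, on galactose with and without 20 µM of the membrane-permeable chelator TPEN, going lower if the vector falters. Everything depends on wild type improving over its own untreated spots. Taking zinc away should not cure an expression burden, so rescue would justify provisionally reading TPEN-reversible inhibition as activity.

Ranking by zinc sensitivity alone would be weaker, as any ailing strain might cope badly with a second stress. Without a response to either treatment, I cannot rank transport from growth.

There is little precedent, and ZIP13 may behave differently. Before choosing variants, I will check that zinc add-back cancels the rescue and that wild type lowers ZRT1 promoter-luciferase, as higher cytosolic zinc should.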